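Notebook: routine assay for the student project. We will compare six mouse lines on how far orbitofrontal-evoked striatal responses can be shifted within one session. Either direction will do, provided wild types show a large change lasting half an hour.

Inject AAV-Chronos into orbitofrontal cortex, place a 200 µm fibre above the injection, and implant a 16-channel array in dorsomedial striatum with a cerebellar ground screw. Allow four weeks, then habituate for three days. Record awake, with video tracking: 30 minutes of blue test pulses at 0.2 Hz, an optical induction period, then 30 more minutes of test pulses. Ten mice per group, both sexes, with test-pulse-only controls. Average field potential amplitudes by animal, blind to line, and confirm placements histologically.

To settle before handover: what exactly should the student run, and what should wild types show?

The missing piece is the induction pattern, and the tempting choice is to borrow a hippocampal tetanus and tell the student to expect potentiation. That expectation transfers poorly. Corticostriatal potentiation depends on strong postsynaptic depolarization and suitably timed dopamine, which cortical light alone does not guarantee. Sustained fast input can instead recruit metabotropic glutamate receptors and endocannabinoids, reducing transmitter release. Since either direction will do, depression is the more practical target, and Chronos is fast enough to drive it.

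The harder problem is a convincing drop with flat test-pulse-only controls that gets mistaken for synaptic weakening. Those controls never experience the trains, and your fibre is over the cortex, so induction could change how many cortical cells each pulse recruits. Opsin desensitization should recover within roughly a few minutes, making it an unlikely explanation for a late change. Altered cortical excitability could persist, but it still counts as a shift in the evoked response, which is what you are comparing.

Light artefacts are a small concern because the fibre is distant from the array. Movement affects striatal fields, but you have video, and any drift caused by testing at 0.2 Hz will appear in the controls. What decides the project is whether the induction moves the response at all when Chronos is driven in orbitofrontal cortex of an awake mouse. Principles cannot supply that schedule. What has been found experimentally in this pathway is that theta bursts and 5 Hz trains produce no appreciable change, while 60 Hz sustained for minutes produces strong depression. Shortening it risks leaving you nothing to compare.

Have the student first adjust the power to give reliable responses, roughly 8 to 30 mW with 15 ms test pulses, and record the 30-minute baseline at 0.2 Hz. Next comes one uninterrupted five-minute block of shorter pulses at 60 Hz, followed by 30 minutes of test pulses at the original settings. Controls get only test pulses over the same period. The student should measure peak-to-peak amplitude in the 100 ms after each pulse, express it as a percentage of baseline in one-minute bins, average electrodes within each animal, and subtract the controls' change. Wild types should show a large drop that is still present at the end.

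This rests on limited evidence, and plasticity protocols transfer unevenly between labs. Run a few wild types and their controls first, and begin the six lines once that lasting depression appears on your rig.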